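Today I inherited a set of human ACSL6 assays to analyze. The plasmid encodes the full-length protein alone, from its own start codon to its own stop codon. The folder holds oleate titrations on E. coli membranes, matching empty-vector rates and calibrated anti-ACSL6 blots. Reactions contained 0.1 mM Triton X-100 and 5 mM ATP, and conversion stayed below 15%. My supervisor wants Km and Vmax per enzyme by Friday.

My first question is what protein these rates belong to. When ACSL6 carries a short C-terminal tag, activity per enzyme can be around ten times lower than with an N-terminal tag, even though the curves look healthy. The extra residues probably interfere with closure of the catalytic site. Reports from different labs are mixed, so anyone with such a fusion should check it against untagged enzyme.

This plasmid ends at the protein's own stop codon and adds nothing at either end. I already have the untagged reference, so there is nothing to reclone or correct, and the ordinary analysis applies.

I will sum the monomer and dimer signals, near 70 and 140 kDa, and convert them to enzyme mass with the calibration. At each oleate concentration I will subtract the empty-vector rate and divide by that mass. The detergent, ATP and conversion are all suitable, so I can fit v = Vmax × [S] / (Km + [S]) and inspect the residuals. On Friday I will hand over both parameters, with confidence intervals, for untagged ACSL6 in bacterial membranes.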